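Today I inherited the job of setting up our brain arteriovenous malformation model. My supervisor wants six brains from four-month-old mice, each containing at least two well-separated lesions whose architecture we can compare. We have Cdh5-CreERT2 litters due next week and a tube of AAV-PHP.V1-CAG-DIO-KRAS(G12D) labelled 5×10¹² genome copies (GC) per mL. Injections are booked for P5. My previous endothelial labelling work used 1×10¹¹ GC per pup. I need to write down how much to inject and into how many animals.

Ordinarily I would cut my labelling dose a hundredfold and call that sparse, but that starts from a dose designed to reach as many cells as possible. The resulting 1×10⁹ GC would still seed around 60 malformations per brain and cost survival.

I should start from the lesions instead. Each expected lesion takes roughly 1.6×10⁷ GC, so about two means 3×10⁷ GC. This is a tentative estimate, and I will test our tube at 1×10⁷, 3×10⁷ and 1×10⁸ GC, scoring whole brains and survival at four months.

For the middle dose, I will dilute 1:100, then 1:10, then three parts to two parts diluent, using PBS with 0.001% Pluronic F-68. Each anaesthetised pup gets 10 µL retro-orbitally, plus 100 µg tamoxifen in corn oil subcutaneously in that session.

At a Poisson mean of 1.9, only 57% of brains carry two or more lesions. Assuming 80% survival, 6/(0.57 × 0.8) rounds up to 14 Cre-positive pups. I will add extras for lesions that lie too close together.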